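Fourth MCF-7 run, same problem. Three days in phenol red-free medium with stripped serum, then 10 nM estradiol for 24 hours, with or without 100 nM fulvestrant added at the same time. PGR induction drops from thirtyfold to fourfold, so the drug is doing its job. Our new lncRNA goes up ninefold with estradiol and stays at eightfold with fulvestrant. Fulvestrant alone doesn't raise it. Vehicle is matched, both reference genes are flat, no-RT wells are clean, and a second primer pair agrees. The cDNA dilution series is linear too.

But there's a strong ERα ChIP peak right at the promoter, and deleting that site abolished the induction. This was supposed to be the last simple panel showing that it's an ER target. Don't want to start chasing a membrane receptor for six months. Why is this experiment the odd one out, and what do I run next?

My best bet is incomplete ER blockade. Fulvestrant is competitive, and you have only a tenfold excess over a saturating estradiol dose. Added together, estradiol can also start transcription before the receptor is degraded. PGR is still up fourfold, so some signaling got through. Genes under one receptor can saturate at very different ligand doses, so that remainder could keep your lncRNA near maximum while PGR falls. Alternatively, a stable lncRNA made in the first few hours could still be there at 24. Your ChIP and deletion results still favor ERα.

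I would run the following, combining the first two in one experiment.

1. Pretreat with fulvestrant for 24 hours at 100 nM and 1 µM, then add 0.1, 1 or 10 nM estradiol with the drug still present. Include matched vehicle, your original simultaneous condition and estradiol alone in tenfold steps from 10 nM to 0.1 pM, going lower if the lncRNA hasn't reached baseline. If it reaches its maximum at a lower dose than PGR, that supports saturation. Choose your final doses by the lncRNA's own induction and blockade.

2. Collect at about 4 and 24 hours, and measure nascent lncRNA with intronic primers, if it has an intron, using DNase-treated RNA. Add GREB1 or TFF1 as an early control and blot for ERα loss. If nascent RNA is off at 24 hours in your original condition while mature RNA stays high, you are seeing leftover transcript.

3. If induction survives pretreatment even at an estradiol dose below the lncRNA's plateau, knock down ESR1 with two independent siRNAs. Loss of induction would establish ERα dependence without relying on the drug, and could serve as your panel.

I expect 1 nM estradiol after pretreatment with 1 µM fulvestrant to give you the figure, but use 0.1 nM if that induces the lncRNA well alone. If you only have time for a small run, do those comparisons.

A membrane receptor is only worth considering if induction persists after verified, nearly complete ERα depletion, since partial knockdown can also leave a sensitive gene saturated. Even then, I would first check whether your deletion removed core promoter sequence, since that could abolish induction whichever factor drives it.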